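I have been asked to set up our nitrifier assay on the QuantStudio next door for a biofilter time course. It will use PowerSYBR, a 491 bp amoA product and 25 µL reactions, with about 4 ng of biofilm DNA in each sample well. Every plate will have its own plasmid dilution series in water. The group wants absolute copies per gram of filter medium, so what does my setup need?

Most people would run the dilution series first and accept the assay if the slope looked right. But that slope cannot tell me whether biofilm wells amplify like plasmid wells. In long-amplicon PowerSYBR reactions, wells with very little total DNA amplify less efficiently than DNA-rich ones, and a respectable slope can hide a gap of about 25 percentage points. The gap compounds each cycle and makes DNA-rich samples read high.

This is established on the StepOnePlus, where carrier DNA largely closes the gap and reduces the overestimate. Evidence that the benefit carries over to another instrument is limited, but I have the same chemistry and the same imbalance in DNA, so I will assume it applies.

I need a carrier that my primers do not match, and pUC19 is the usual choice. I must stay at or below 0.1 ng/µL, since higher doses give artifactual efficiencies above 100%. I will put 0.05 ng/µL final, or 1.25 ng per reaction, into the whole master mix before dispensing standards, samples and blanks.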